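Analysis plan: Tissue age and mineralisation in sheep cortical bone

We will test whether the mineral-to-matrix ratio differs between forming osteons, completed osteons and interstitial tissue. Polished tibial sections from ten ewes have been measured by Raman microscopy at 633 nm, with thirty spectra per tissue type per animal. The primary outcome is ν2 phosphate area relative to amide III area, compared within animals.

Outcome definition. The phosphate area will come from a fit that excludes the organic shoulder near 393 cm⁻¹ (approximately 380–410 cm⁻¹). A simple integral would include this feature and overstate mineralisation most in forming osteons, tying the error to the comparison of interest. A tighter window would only reduce the contamination, while a baseline drawn from the shoulder would discard mineral signal.

Preparation. We will analyse 375–500 cm⁻¹ after fluorescence correction. Remaining background will be removed with a line through 370–378 and 495–505 cm⁻¹, staying below the organic band at 520–545 cm⁻¹.

Model. Five non-negative Gaussians will first be fitted to the grand mean. The organic centre will be bounded at 388–397 cm⁻¹. Four phosphate components will be initialised at 420, 430, 450 and 460 cm⁻¹, with width limits that prevent them from covering the shoulder. Single spectra will then be fitted with centres and widths constrained near that solution.

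Calculation. Component areas equal 1.0645 × height × full width at half maximum. Only the four phosphate areas will be summed, and none will be interpreted alone. The sum will be divided by amide III and averaged by tissue type within each ewe before comparison.

Acceptance. We will require unstructured residuals at 380–410 cm⁻¹, agreement across initial values, and an organic area that covaries with amide III. The ν1 width will accompany each result, as relative ν2 area grows when crystallinity declines.

Controls. Support for this model is limited, so we will check it on offcuts. Bone deproteinised with sodium hypochlorite should require just four Gaussians. Bone demineralised with EDTA will supply the shoulder's shape and, after scaling to amide III, an estimate of organic signal beneath the phosphate components.

Contingency. If fitting proves unstable, all spectra will be integrated over 410–460 cm⁻¹ above the same baseline, and the remaining upward bias will be declared.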